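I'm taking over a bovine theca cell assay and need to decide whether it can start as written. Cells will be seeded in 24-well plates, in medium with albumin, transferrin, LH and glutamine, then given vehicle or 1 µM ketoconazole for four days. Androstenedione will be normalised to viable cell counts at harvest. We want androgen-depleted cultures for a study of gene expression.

Uneven cell numbers would be most people's first worry, but the harvest counts take care of that.

I'm less comfortable that every well gets an agent that turns up the pathway I'm meant to turn down. Where inhibition is only partial, stimulation may replace much of the lost production. LH promotes thecal androgen synthesis, so my treated wells could stay close to the controls. I might then call genes unresponsive to a depletion that never took place.

Something like this can happen in human fetal testis explants, where hCG can blunt suppression by ketoconazole, probably by counteracting the incomplete block. The recommendation there is to omit hCG from the base medium and give it its own arm, because even second-trimester tissue secretes enough without it. Labs have reached differing results, though, and theca cells may depend more heavily on gonadotropin. I have a suspicion to test before the full run.

I'll split each pilot cell preparation among vehicle, ketoconazole, LH plus vehicle, and LH plus ketoconazole, with DMSO matched throughout. For each background I'll calculate suppression in pooled medium as 100 × (1 − treated/mean vehicle). If basal androstenedione is measurable and the drug lowers it, LH moves to a separate stimulation arm. If the cells turn out to need LH, I'll retain it only if clear suppression persists alongside it.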